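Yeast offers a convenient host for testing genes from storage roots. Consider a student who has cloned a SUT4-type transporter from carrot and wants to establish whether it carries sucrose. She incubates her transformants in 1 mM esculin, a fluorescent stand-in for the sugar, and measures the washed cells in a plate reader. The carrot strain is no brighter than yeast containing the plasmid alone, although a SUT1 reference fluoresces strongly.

Substrate concentration must suit the transporter being tested. Although 1 mM serves high-affinity SUT1, it can leave an active low-affinity carrier wholly undetectable. The student should assay both the carrot and plasmid-only strains with 8 mM esculin at pH 5. Partial inhibition by 20 mM sucrose, with little effect from glucose or sorbitol, then confirms specificity. These conditions suit potato SUT4, but the evidence is slim and varies by laboratory, so check a range from 1 to 8 mM. A persistent negative requires testing with radiolabelled sucrose.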